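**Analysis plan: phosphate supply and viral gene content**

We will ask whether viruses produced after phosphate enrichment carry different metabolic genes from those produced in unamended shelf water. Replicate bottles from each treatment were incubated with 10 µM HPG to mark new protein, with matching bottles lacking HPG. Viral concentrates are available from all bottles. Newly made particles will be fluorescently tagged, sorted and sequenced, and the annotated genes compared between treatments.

The conventional 30-minute click reaction can leave virions below the sorting threshold, so a gene could appear absent merely because its carriers were dim. We will therefore label for six hours without oxygen in highly diluted dye, which can widen separation from background while retaining DNA suitable for sequencing.

Washed concentrates will receive fresh, argon-bubbled reagents to give about 250 µL of 0.1 µM AF647-picolyl-azide, 25 mM aminoguanidine, 25 mM sodium ascorbate, 2.5 mM THPTA and 0.5 mM CuSO₄. Tubes will remain closed and dark at room temperature, with minimal headspace. After 100 kDa washing and SYBR Gold staining, particles will be held at 4 °C and sorted within 12 hours. Time-matched no-HPG controls will define the gates.

Because the best duration is not established, we will first check both times on labeled and control aliquots at fixed settings, shortening the reaction only if both treatments resolve adequately.

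Equal particle numbers will undergo lysis, multiple displacement amplification and sequencing to equal depth. Conclusions will exclude RNA viruses and genomes below 10 kb.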